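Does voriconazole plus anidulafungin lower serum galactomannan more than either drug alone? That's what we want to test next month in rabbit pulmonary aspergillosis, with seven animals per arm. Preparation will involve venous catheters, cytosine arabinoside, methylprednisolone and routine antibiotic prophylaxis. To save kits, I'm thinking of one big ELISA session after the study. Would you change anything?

Yes, spend some kits early. A portion of rabbits prepared that way sit above an index of 3 from before inoculation onward, so you can't interpret their response. Losses can reach roughly a third, going by scant evidence, which could obscure a combination benefit. They're probably false positives, but no one has traced the source, so assay at arrival and again after preparation. If you find any too late, omit their galactomannan results and keep their drug levels. Hold each inoculation until you've seen that rabbit's negative baseline.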